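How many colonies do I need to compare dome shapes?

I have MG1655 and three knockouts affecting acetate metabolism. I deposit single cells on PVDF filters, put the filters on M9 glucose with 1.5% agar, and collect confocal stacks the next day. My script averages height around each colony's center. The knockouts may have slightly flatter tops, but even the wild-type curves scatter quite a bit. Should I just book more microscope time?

Change your parent strain before collecting more images. Hard agar stops E. coli from swimming through the gel, but your cells are on top of a filter, where they can still use their flagella, probably in a thin film of liquid. That makes colonies lopsided and inconsistent. Averaging around the center then blurs the curvature you care about, however many you image.

**Delete fliC, the flagellin gene, and rebuild all three knockouts in that background.** The ΔfliC parent becomes your control and should give reproducible, axially symmetric colonies. Keep flu and fimA. Although they are phase variable, removing them is unnecessary and might change shape.

Then proceed like this:

1. Put a constitutive fluorescent marker in the parent's chromosome so that every derivative carries it.
2. Grow each strain for five hours in LB and dilute about 1:5,000 into M9 with 0.5% glucose.
3. Shake for 16–22 hours at 37°C, back-diluting to stay below OD600 0.6.
4. Filter onto sterile 5 mm discs of 0.45 µm PVDF, at a dilution that shows well-separated single cells under the microscope.
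5. Immediately place the discs, cells up, on M9 glucose with 1.5% agar (8 mL per 35 mm dish) and incubate at 37°C.

Start by imaging wild type and ΔfliC at 24 hours. Check for circular outlines and matching profiles in different directions before you average, then overlay independent replicates. Compare local slopes too, since a flatter top need not change height or diameter.

Keep ages closely matched, because growth turns from exponential to linear around 24–32 hours. Have your script trace the outer surface, as oxygen-dependent fluorescent proteins stay dark in the anoxic core.

The support for this fix is visual and limited to one K-12 setup, so estimate replicate numbers from your own pilot. Skip the deletion if your question concerns motility or architecture that depends on flagella.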